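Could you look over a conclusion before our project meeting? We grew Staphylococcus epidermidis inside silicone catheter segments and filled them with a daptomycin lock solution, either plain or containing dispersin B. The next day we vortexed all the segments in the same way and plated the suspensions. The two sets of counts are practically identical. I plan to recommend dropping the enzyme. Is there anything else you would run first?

A colony can come from one living cell or a whole cluster. Dispersin B may split clusters that withstand vortexing, so fewer survivors could give just as many colonies.

Before dropping it, rerun with buffer-only and enzyme-only locks, plating the drained fluid too. A rise with enzyme alone suggests dispersal. Whether or not you see one, examine the plated suspensions microscopically. If clustering differs, wash away the daptomycin and sonicate every group until counts plateau and particle sizes match, checking that this spares dispersed cells. Only then would a tie mean no detectable added killing.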